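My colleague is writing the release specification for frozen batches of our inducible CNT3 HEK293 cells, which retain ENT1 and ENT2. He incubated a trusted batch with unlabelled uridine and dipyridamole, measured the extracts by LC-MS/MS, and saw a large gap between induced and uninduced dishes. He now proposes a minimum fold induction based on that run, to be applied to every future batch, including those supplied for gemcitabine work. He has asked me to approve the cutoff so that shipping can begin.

The cutoff should wait until the inhibitor has been chosen by ratio. A large gap does not guarantee a large fold induction. With uridine, dipyridamole can about double the induced reading yet raise the control around fourfold, leaving less room between a good batch and a dead one. LC-MS/MS detects the cells' own uridine, and blocking both exit routes may retain it, although that explanation is untested.

I would ask him to do the following.

1. Grow induced and uninduced cells from the trusted batch on polyornithine-coated 60 mm dishes, in triplicate, with parallel dishes for protein.
2. Make buffer with 125 mM NaCl, 25 mM HEPES-NaOH (pH 7.4), 5.6 mM glucose, 4.8 mM KCl, and 1.2 mM each of KH₂PO₄, CaCl₂ and MgSO₄. Equilibrate cells in 4 mL for at least 20 minutes at 37 °C.
3. Apply 2 mL of warm buffer with 10 µM uridine for 10 minutes under three conditions: no inhibitor, 50 nM nitrobenzylthioinosine (NBMPR) and 5 µM dipyridamole. Run substrate-free blanks for each.
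4. Wash four times with 4 mL of ice-cold buffer, lyse in 1 mL of methanol, and express results as pmol/min/mg protein.
5. Divide induced by uninduced rates and adopt the condition with the widest ratio. NBMPR, which blocks ENT1, is the likely choice, with no inhibitor close behind. A raised blank suggests retained uridine, but he should not subtract blanks, since they can make up half the control signal and subtraction destabilises the ratio.
6. Run several known-good batches under the chosen condition and set the cutoff from their spread.

A gemcitabine specification needs its own comparison, using 1 µM for 5 minutes, and its own cutoff. Dipyridamole may be best there because it need not raise the control. These expectations rest on limited evidence from one cell system, so his measurements take priority.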